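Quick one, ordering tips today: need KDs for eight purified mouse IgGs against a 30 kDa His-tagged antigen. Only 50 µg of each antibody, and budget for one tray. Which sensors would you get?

I'd get anti-mouse Fc capture sensors (AMC, or the newer AMC2). They need no labeling, they regenerate, and keeping the antigen in solution avoids avidity from the two antibody arms, provided it is monomeric. Check your subclasses against the product sheet before ordering, particularly if any are IgG3.

You have plenty of antibody: a 200 µL well at 5 µg/mL uses 1 µg, so eight loading wells take only 8 µg. A tray of 96 covers eight sensors per antibody with 32 spare, even without regeneration.

For the first run, I'd do this:

1. Hydrate the sensors for at least 10 minutes in PBS with 0.1% BSA and 0.02% Tween 20, and use that buffer throughout, at 25 or 30 °C and 1,000 rpm.
2. Load at 5 µg/mL to about 0.5 to 1 nm, then take a baseline for 2 to 3 minutes.
3. Scout each antibody at 100 nM antigen. Include a sensor without antibody to check for sticking.
4. Run six or seven concentrations spanning roughly 0.1 to 10 times the estimated KD, plus a loaded sensor in buffer for subtraction. Start with 5 minutes on and 10 off, extending dissociation to 30 minutes for tight binders, and fit globally to a 1:1 model.
5. Regenerate for repeats with three 5 second dips in 10 mM glycine at pH 1.7, alternating with buffer. Do this before first use too, so that loading is more consistent.

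Streptavidin is the better choice if you expect very slow dissociation or have a poorly captured subclass. Its baseline is steadier, but biotinylating and desalting eight small samples costs time and material. Anti-His sensors make sense if the antigen is a dimer and you can make Fabs, since whole IgG in solution would give you avidity. I'd skip protein A because it holds mouse IgG1 poorly.

Add black, flat-bottomed polypropylene plates to today's order if you're short.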